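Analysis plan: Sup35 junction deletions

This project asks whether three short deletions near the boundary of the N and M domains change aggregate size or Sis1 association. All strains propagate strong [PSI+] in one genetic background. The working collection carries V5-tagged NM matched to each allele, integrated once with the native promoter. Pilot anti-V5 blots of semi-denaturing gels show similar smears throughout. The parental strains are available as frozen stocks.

The natural first step would be to replicate the V5 blots and compare smear positions. Replication cannot show whether NM-V5 has removed a difference, which such fragments can do even when matched and expressed at native, single-copy levels. Masking is not universal, so each deletion will be checked separately.

The primary analysis will use the fragment-free parents. We will confirm comparable Sup35 abundance and compare each mutant with wild type by SDD-AGE with anti-Sup35. All claims about size will come from these comparisons.

For pulldowns, we will place V5 between M and C in full-length Sup35 of each allele. A construct will qualify only if, run alongside the parents, it retains the direction and approximate magnitude of their difference.

Binding will equal co-captured Sis1 / [captured Sup35 × (1 − s)]. Here s is the Sup35 signal entering an SDS-polyacrylamide gel after heating at 53°C, divided by that after 100°C.

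Small or absent shifts will be followed up in the parents by counting seeds during recovery from about 12 hours in 3 mM guanidine hydrochloride, washed out before curing.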